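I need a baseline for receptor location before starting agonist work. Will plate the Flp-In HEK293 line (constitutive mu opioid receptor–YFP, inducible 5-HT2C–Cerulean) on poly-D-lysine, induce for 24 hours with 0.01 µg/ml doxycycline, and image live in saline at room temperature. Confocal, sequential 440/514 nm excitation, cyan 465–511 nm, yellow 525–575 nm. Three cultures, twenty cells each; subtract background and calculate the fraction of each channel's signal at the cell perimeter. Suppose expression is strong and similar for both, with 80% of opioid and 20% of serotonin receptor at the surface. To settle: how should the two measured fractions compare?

Consider what your receptors experience. For 24 hours at 37 °C, newly made 5-HT2C joins a cell already carrying opioid receptor, and each settles into its own distribution. Then the medium is replaced with saline and the cell cools. Any serum serotonin washes away, so could internal 5-HT2C return to the surface while it waits? Some might, but recycling and endocytosis both slow at room temperature. Closing a 60-point gap would take wholesale relocation, which is unlikely during an ordinary imaging session with the cells still attached and healthy.

Next come the lasers. At 514 nm, YFP is excited and Cerulean essentially is not. At 440 nm, YFP is weakly excited, but little of its emission falls below 511 nm. With similar expression and sequential acquisition, the surface opioid signal should therefore barely contaminate the cyan channel.

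Finally, a receptor inside the cell may be scored imperfectly. One sitting just beneath the membrane blurs into the perimeter, which could raise the serotonin fraction somewhat. Acid quenching of internal YFP could raise the opioid fraction, but a tag on the usual cytoplasmic tail stays at cytosolic pH until it is sorted for degradation. These are modest shifts beside the difference you expect.

You should measure a much higher perimeter fraction for the opioid receptor, roughly 0.8 against 0.2, with a yellow outline around mostly intracellular cyan. The exact values will depend on your optical section and perimeter width, so keep those fixed for the agonist work. This is a sound baseline.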